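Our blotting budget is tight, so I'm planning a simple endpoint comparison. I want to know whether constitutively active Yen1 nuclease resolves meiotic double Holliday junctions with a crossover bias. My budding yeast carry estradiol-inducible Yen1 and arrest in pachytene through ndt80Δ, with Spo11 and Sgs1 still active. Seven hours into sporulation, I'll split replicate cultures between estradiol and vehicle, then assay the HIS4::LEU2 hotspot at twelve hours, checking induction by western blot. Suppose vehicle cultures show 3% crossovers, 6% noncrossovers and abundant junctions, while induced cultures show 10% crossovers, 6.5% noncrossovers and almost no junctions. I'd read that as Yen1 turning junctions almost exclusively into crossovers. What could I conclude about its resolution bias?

Subtracting vehicle from induced values gives seven extra points of crossovers and half a point of noncrossovers, or about 93% crossovers. That measures Yen1's bias only if Yen1 acts solely on accumulated junctions while all other product formation continues equally in both cultures.

The ndt80Δ arrest blocks most normal junction resolution, but it does not freeze recombination. Spo11 can keep making breaks between seven and twelve hours, and Sgs1 keeps directing intermediates into noncrossovers. Part of the vehicle's 6% is therefore expected to arise after the split.

Active Yen1, meanwhile, is not specific for double Holliday junctions. It also cuts other branched DNA, potentially including the early intermediates that would have become those noncrossovers. It could thus create noncrossovers by resolution while preventing their formation by the Sgs1 route, leaving the total almost unchanged.

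For illustration, suppose noncrossovers stood at 2% at seven hours. If the vehicle's further four points also formed in induced cells, Yen1 contributed seven points of crossovers and 0.5 of noncrossovers, a ratio of 14 to 1. If Yen1 instead intercepted that route completely, it contributed seven and 4.5, a ratio of about 1.6 to 1. Both histories give exactly the proposed endpoint. Removing junctions may also destabilize synapsis and permit renewed breakage, so even the total number of events need not match.

The western blot confirms induction and the replicates establish precision, but neither separates these histories. A seven-hour sample would narrow the range, although it would not show which route made the later products. Measuring the bias itself would require following the existing junction pool with new breaks and Sgs1 activity shut off at induction.

The supportable conclusion is that Yen1 induction clears junctions and produces a net increase in crossovers during pachytene arrest. Its resolution bias should be reported as undetermined, because these numbers could reflect anything from nearly even resolution to a strong crossover preference.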